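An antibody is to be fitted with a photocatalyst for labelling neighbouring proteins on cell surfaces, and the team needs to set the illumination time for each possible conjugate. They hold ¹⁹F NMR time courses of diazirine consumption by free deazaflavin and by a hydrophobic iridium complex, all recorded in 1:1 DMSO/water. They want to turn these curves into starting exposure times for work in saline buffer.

In a simple model, diazirine D disappears as dD/dt = −kCD, where C is surviving catalyst and k is a rate constant. Fractional conversion is then 1 − exp(−k∫C dt), so it reflects catalyst survival as well as activity. Lit deazaflavin oxidises DMSO to dimethyl sulfone, accelerating its own loss and shrinking the integral. These curves would therefore overestimate the exposure it needs in buffer.

No reliable correction factor exists. Remeasure deazaflavin in phosphate-buffered saline with only 2% DMSO from stocks, sampling at 1, 2, 5 and 15 minutes. Take the starting exposure from that curve and verify it by labelling protein in aerated buffer.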